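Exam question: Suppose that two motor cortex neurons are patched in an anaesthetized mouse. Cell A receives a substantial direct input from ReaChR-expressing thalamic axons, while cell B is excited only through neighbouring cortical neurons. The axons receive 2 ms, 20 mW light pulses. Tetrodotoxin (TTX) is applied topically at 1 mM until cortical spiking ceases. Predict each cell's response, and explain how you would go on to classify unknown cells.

Model answer: The standard prediction for this manipulation comes from slices, whereas the question concerns an intact animal. Blocking one step abolishes an outcome only if there is no way around that step, and this can vary with the experimental setting.

Here the step is the action potential, and the outcome is transmitter release. Cell B depends on intermediate neurons firing, so its response disappears. Slice experience suggests that A will also fall silent until 4-aminopyridine is added, but this underestimates what survives and prompts needless use of a convulsant. Under strong light in vivo, A keeps its excitatory potential. The opsin presumably depolarizes the terminals sufficiently without spikes, although the reason for the contrast with slices is not established.

TTX alone at 1 mM therefore distinguishes the cells. I would apply this test to about 15 neurons, confirming each time that injected current evokes no spikes, and compare the pre-drug latencies of those resembling A and B. Direct responses should start within about 5 ms. Provided that the groups separate well, further cells can be classified without drugs, using that calibrated boundary and the same light.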